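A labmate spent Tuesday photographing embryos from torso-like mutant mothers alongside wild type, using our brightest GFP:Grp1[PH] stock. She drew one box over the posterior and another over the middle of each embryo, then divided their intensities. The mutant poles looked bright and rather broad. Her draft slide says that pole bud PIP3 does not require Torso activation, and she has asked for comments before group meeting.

Replace the boxes with measurements of single buds followed through mitosis. Abundant Grp1[PH] can remain polar and widen without Torso signaling, possibly by binding other lipids, so these pictures cannot support the slide. Film posterior-down embryos with a histone marker every 30 seconds. Divide each bud's mean membrane intensity by its mean cytoplasmic intensity, excluding the nucleus, and average per embryo. Plot the five minutes leading to cycle 10 metaphase, with metaphase as the planned comparison. Limited evidence suggests that a decrease visible then can be missed 150 seconds earlier.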